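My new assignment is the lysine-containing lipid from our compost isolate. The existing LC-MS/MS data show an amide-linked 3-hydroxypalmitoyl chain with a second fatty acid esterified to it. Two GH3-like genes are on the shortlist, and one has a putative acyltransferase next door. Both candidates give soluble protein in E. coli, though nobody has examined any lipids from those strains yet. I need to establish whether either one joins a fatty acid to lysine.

I will screen both candidates in supplemented crude lysate first, giving each palmitate and 3-hydroxypalmitate in separate tubes.

Extracting the induced cells would be quicker, but a blank would settle nothing, because a working enzyme of this type can make no detectable product there. The host may hold too little free fatty acid, although that is unproven. Adding acid to the medium is no sure remedy, as uptake turns it into acyl-CoA. Nor should I let the native lipid dictate my only substrate. The hydroxy acid might give a barely visible peak where a plain acid gives a strong one.

I need cell-free extracts at roughly 1.5 mg/mL protein, including one from an empty-vector strain. For each tube, I will dry 100 µL of 0.1% Triton X-100 with 10 µL of 200 mM fatty acid, take it up in Tris and sonicate for 20 minutes. The final 200 µL will contain 100 µL extract, 50 mM Tris at pH 8, 5–10 mM ATP, 10 mM MgCl₂ and, as a first guess, 1 mM lysine.

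Reactions get 30–60 minutes at 30°C before I stop them with 500 µL methanol and 250 µL chloroform. Then I will complete the Bligh–Dyer extraction and combine several matching organic phases for LC-MS.

Palmitic acid plus lysine minus 18.011 comes to 384.335, so my target is [M+H]⁺ 385.342. In the hydroxy acid samples, I must also look for a second chain added by the host. I will believe a peak only if the vector control lacks it and separate omissions of ATP, magnesium and fatty acid each cut it sharply.

The recipe comes from a single ornithine enzyme, so I should try other chain lengths and amino acids too. After a hit, I will add lysate containing the neighbouring acyltransferase, look for mature lipid from the hydroxy acid, and attempt a deletion in the isolate.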